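A heart tissue engineer would naturally assume that a calcium sensor present in both healthy and mutant samples cancels out of the comparison. Yet GCaMP6f slightly weakens healthy tissue and strengthens tissue with a mutation in the calcium regulator phospholamban, probably by easing calcium-driven stress. Neither group retains its original force.

Fungal biologists meet a similar problem with Lifeact, a fluorescent label for the cell's actin cables. In Aspergillus, ordinary expression levels leave colonies looking normal, but the labelled cables grow too slowly and become too long. Both reporters are interventions, and because every sample receives them, the controls give no warning.

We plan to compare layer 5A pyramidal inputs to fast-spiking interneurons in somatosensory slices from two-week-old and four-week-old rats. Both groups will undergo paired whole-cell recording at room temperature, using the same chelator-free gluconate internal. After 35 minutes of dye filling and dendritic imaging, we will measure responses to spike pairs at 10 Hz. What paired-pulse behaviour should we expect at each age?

The shared internal corresponds to the shared sensor, the two ages to the two genotypes, and transmitter release to force or cable growth. These parallels warn that both ages may be shifted, though only recordings can tell us which way. Expect strong depression in the younger rats and a ratio just below one in the older rats. We would miss the mild facilitation that the older synapses show at first.

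At this connection, presynaptic dialysis appears to increase release probability without any added chelator. Over 20–30 minutes, first EPSPs nearly double while failures and the ratio decline. The pipette may be removing something, perhaps a mobile calcium buffer, so there is no label dose to turn down.

Instead, begin stimulating straight after pyramidal break-in and continue for 50 minutes. Compare ages at matched dialysis times, reporting early and plateau windows separately. Do not borrow an explanation from related synapses, since the layer 2/3 counterpart does not drift. Hold one partner for at least 45 minutes and replace the other, testing both directions. The rise should recur only with a fresh pyramidal cell.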